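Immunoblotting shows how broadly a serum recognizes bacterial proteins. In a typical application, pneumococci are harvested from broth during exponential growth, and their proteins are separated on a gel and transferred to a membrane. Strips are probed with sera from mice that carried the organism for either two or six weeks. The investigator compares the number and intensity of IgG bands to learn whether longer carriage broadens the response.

Load biofilm lysate beside the broth lysate for every serum, including naive controls. Use a strain whose strong biofilm growth is confirmed by crystal violet staining, harvest its adherent layer at 24 hours, and match lysis and protein loading. Carriage exposes the host to biofilm proteins that may be scarce in broth cells, and antibodies cannot reveal a band whose antigen is missing. Different responses can therefore produce similar broth patterns. Because evidence across strains is sparse, measure the gap directly, and compare both lanes before concluding that the groups respond alike.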